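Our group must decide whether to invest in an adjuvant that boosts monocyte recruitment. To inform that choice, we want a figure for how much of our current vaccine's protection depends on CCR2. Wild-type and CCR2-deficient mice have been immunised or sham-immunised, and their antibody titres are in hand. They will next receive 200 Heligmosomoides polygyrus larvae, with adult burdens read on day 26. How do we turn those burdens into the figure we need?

Start with what produces a count.

1. Larvae develop in the intestinal wall and break out around days 7–9. A day 26 mean therefore describes only the mice that lived through this injury.

2. Call the vaccinated means Vw and Vk, and the sham means Cw and Ck, for wild type and knockout. Protection is 1 − V/C, so the obvious measure of protection lost is Vk/Ck − Vw/Cw.

3. That expression requires Ck. Yet sham-immunised knockouts can die with intestinal haemorrhage at emergence, while immunised knockouts survive and clear the infection. Ck may therefore be missing. Entering zero invents an observation and makes the ratio undefined, and a few survivors may be unrepresentative.

4. Build the estimate from groups likely to remain. Take D = Vk − Vw, with standard error √(sk²/nk + sw²/nw), where s and n are each vaccinated group's standard deviation and size. Give a confidence interval, using a method suited to sparse counts if most are zero.

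5. Use Cw to confirm infection and set the scale. The protection gap is (1 − Vw/Cw) − (1 − Vk/Cw) = D/Cw. State that both denominators are wild-type. Use step 2 only if all groups survive largely intact.

6. Since support for the mortality risk is limited, check it beforehand in a few unimmunised knockouts. Set humane endpoints and follow weight, pallor, posture and faecal blood over days 6–10. If deaths occur, collect sham knockouts and matched comparators on days 5–6. This captures establishment and recruitment, but precedes expulsion and cannot replace Ck.

7. Present survival with D, verify that monocytes are reduced in the intestine, and inspect the wall for living worms.

If both vaccinated means are near zero, clearance does not need CCR2 and gives little reason to buy more recruitment, although other macrophages may contribute. Deaths among sham knockouts indicate a separate role in surviving infection.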